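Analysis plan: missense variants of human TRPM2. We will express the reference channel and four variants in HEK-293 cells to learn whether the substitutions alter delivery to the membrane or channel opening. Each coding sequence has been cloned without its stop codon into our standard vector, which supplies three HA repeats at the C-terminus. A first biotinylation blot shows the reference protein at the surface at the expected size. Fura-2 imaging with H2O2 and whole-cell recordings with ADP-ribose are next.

The constructs must be changed before we collect functional data. A C-terminal 3xHA tag nearly abolishes the H2O2 response of human TRPM2 and strongly reduces its ADP-ribose currents. The channel still reaches the surface, so our blot cannot reveal the defect, and we would be comparing variants against a reference that barely works. The tag probably disturbs the neighboring NUDT9H domain, which is needed for gating.

1. **Shorten the tag.** In all five plasmids, we will introduce a stop codon immediately after the first HA repeat, which largely restores function. Sequencing must show that this repeat is in frame and the other two lie beyond the stop.

2. **Include controls.** Every session will include untagged reference channel and mock-transfected cells. Evidence for the rescue is limited, so we will not assume that one HA copy is entirely neutral.

3. **Image calcium.** We will apply 10 mM H2O2 and calculate peak Fura-2 ratio minus baseline over a fixed interval.

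4. **Record currents.** Separate cells will receive 0.2 or 0.6 mM ADP-ribose, with free pipette calcium held at 1 µM. Current density, in pA/pF, is peak current divided by cell capacitance.

5. **Repeat biotinylation.** Surface detection with one epitope needs its own confirmation. If bands are faint, we will load more protein or optimize the blot while keeping the single copy.

6. **Validate the reference.** We will summarize each measurement by independent transfection and compare the single-HA reference with the untagged channel. If it falls clearly short, functional comparisons will use untagged constructs.

7. **Compare variants.** Each variant will be assessed against the matching reference. Weak responses with reduced surface protein will suggest an expression or trafficking defect. Weak responses with normal surface protein will suggest impaired channel function, which we will attribute to the substitution only once the reference has passed step 6.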